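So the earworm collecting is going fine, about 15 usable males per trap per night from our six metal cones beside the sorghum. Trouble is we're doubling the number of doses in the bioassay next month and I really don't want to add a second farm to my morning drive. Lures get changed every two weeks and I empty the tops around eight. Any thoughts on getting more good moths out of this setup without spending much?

If your cones are bare metal, I'd start by wrapping them in white cheesecloth. Males seem to steer by brightness as well as scent, even at night, and dull wire shows up poorly against foliage. Wrap the cone and top separately so the top still lifts off, keep the entrance and funnel open, and replace the cloth when it darkens. The gain varies, so don't count on a doubling until you've checked it.

Also empty the traps at first light. Males arrive overnight, then batter themselves and dry out once the sun is on them, so you may already be catching many more than you can use. For three mornings, count the rejects as well as the keepers. If there are plenty, work on survival too.

- Give them more room. A larger screen top with a white shade cover and some folded mesh to cling to reduces rubbing. Carry them home in a cooler, kept off the ice packs.

- Follow the crop. Sorghum is most attractive around flowering, so your catch may fall next month as it matures. Move traps to the latest planting or any silking corn on the farm.

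- Check the placement. Keep the cones in the open, at least 50 m apart, with the openings about a meter up and clear of weeds, and the lure centered at the mouth. Patch holes and close any gaps around the tops.

- Add traps on the same farm if there is room. Borrowed or homemade hardware cloth cones will do, wrapped the same way.

Your two-week lure change is fine, and I wouldn't double up lures, since more pheromone doesn't reliably bring more moths into the trap. Try any change on three traps, leaving three for comparison, because nightly catches swing widely. For the wraps, swap wrapped and bare positions nightly and compare usable males.

You may not need to double the catch at all. At about 90 good males a night, you can run each replicate over two mornings, with every dose and a control on both days, and include day in the analysis. That is better than stockpiling moths, whose susceptibility can change with age. Offer 10% sugar water for the same period before each test, and repeat any run with control mortality much above 10%.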